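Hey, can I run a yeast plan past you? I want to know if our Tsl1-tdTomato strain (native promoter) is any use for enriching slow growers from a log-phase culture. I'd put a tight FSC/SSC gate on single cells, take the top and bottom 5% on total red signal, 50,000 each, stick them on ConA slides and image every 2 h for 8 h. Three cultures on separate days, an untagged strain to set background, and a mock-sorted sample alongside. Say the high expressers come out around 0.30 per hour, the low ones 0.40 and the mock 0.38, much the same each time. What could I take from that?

Let's turn those rates into doubling times first. We get about 2.3 hours for the bright cells, 1.7 for the dim ones and 1.8 for the mock. All three went through the sorter, so general handling stress doesn't explain the gap. The dim cells sitting just above the mock is also what we'd expect if most cells grow quickly and a slow minority is concentrated at the bright end.

Could we just be sorting by size, since bigger cells hold more protein? Scatter is an imperfect measure of volume, so some variation will survive the gate. But to explain this result, that leftover variation would have to dominate the red signal and also produce a 25% lower growth rate over several generations. With a tight gate, that is unlikely, particularly as ordinary size differences between mothers, daughters and cell-cycle stages wash out as microcolonies grow. Comparing founder areas in the first images will show how much remains.

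We might also ask whether slow cells are bright because they dilute tdTomato less and give it longer to mature. That probably contributes, alongside Tsl1's stress-responsive expression. It limits what we can say about cause, but a marker works either way.

So we can conclude that the strain is useful: taking the top 5% enriches for slow growers, with a mean rate about 21% below the mock and 25% below the dim fraction. We should expect overlapping distributions, so the share of microcolonies below a fixed slow-growth cutoff, relative to the mock, gives us the fold enrichment. We haven't shown that Tsl1 itself slows growth.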